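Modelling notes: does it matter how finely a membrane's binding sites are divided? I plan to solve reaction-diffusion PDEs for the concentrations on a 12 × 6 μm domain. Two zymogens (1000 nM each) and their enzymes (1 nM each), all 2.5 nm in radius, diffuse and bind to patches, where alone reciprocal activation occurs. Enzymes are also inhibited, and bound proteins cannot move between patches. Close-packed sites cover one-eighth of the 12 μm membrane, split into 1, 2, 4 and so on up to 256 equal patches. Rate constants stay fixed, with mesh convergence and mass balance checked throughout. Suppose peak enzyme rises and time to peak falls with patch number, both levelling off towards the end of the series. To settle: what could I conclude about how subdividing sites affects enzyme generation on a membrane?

Activation requires an enzyme and a zymogen bound to the same patch, but the PDEs multiply concentrations, allowing fractions of molecules to react. Could that matter here? The sites occupy 1.5 μm at 5 nm each, giving only 300. That is about five per patch at 64 patches and one at 256. A single-site patch cannot hold both partners, so real activation would collapse where my equations predict a plateau. Mesh convergence and mass balance cannot detect this.

I could conclude that subdivision helps while patches hold many sites, by improving diffusive delivery. Real generation should be best at an intermediate patch number, and locating it requires stochastic simulations with discrete sites.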